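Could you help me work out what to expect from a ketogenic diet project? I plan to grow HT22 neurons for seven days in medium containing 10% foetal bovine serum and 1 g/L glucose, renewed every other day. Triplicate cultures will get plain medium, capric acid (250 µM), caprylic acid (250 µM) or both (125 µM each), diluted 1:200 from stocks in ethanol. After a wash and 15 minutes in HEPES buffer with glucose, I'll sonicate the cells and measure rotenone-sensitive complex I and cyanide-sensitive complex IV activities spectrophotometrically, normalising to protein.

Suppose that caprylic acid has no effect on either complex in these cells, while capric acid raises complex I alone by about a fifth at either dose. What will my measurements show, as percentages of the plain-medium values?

The assays report enzyme capacity per milligram of protein in broken cells supplied with substrate. An increase built up over seven days should therefore carry through to the result. If the answer came out wrong despite normal control activities and good inhibitor responses, the cause would most plausibly be something affecting only the treated cultures.

Working backwards, the first candidate is the wash and 15 minutes without fatty acid. This could erase an effect that needed capric acid to be present continuously. However, respiratory complexes turn over across many hours to days, so a change in enzyme abundance, the likelier basis of a week-long adaptation, would survive almost intact.

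Further back is the solvent. A 1:200 dilution gives 0.5% ethanol, about 85 mM, which the plain medium lacks. Neither inhibitor would reveal an ethanol effect. To cancel the rise, ethanol would have to lower complex I by about 17%. The concentration is not trivial, but neuronal lines generally oxidise little ethanol, and some evaporates between feeds, so a small shift is more likely than one of that size. All three treatments also contain the same amount, which makes the inactive caprylic acid arm an effective vehicle control under the stated assumption. An ethanol-only arm would be needed to establish that inactivity independently.

The expected complex I activities are therefore about 120% of plain medium with capric acid, 100% with caprylic acid and 120% with the mixture, since 125 µM capric acid is assumed to give the full effect. Complex IV should be about 100% in all three. Any ethanol effect would appear as a shared shift in the treated groups, leaving complex I in both capric acid groups at roughly 1.2 times the caprylic acid value.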